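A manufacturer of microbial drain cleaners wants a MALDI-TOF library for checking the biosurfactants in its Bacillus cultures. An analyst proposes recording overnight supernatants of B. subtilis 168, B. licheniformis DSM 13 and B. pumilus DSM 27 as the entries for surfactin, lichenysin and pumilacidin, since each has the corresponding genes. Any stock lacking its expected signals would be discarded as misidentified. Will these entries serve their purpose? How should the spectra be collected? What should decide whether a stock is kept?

All three proposed standards are strains that show none of their species' signature lipopeptide by MALDI-TOF.

**1. Will these entries serve their purpose?**

No. They would attach biosurfactant names to unrelated signals. Strain 168 has a defective Sfp, the enzyme needed to activate its synthetases. For DSM 13 and DSM 27, unexpressed genes and a yield below the detection limit would spoil the entry equally. Supernatant is also a poor sample for pumilacidin even from a producer, as that compound appears mainly in surface extracts. The liquid commonly gives bacillibactin at m/z 883.4, 905.4 and 921.4, with or without lipopeptides, so a batch could match the library on its siderophore alone.

**2. How should the spectra be collected?**

Most importantly, obtain a chemically confirmed producer of each compound. Grow these beside the reference and factory strains at 30°C in Landy or tryptic soy medium. Sample each flask at 24 and 72 hours, keeping cells and supernatant separate. Vortex a loop of cells for 15 minutes in 50 μl of 50% acetonitrile containing 0.1% trifluoroacetic acid, and centrifuge. Measure extract and supernatant with cyano-hydroxycinnamic acid matrix in positive reflector mode across m/z 400–3500, and fragment each candidate before naming it. Expect the producers' surfactin and lichenysin in both fractions, and judge pumilacidin from the extract. Where a producer gives peaks that another strain lacks, enter "not detected under these conditions" for that strain.

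**3. What should decide whether a stock is kept?**

Protein fingerprinting should, because a correctly identified culture can lack the lipopeptide associated with its species. The analyst should keep every stock whose fingerprint confirms its identity, describe it only by the compounds it shows, and build the three biosurfactant entries from the confirmed producers.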